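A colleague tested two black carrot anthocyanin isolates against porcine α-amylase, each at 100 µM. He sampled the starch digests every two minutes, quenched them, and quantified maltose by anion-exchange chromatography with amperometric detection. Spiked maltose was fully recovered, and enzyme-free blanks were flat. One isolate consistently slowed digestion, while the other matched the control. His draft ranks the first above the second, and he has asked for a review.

The ranking can stand. Black carrot preparations can conceal inhibition when rates come from chloronitrophenol color at 405 nm, and a null obtained that way needs a non-optical check. His rates already come from separated maltose detected electrochemically, so that problem cannot arise and calorimetry is unnecessary.

He should fit the early, linear part of each time course and report percent inhibition as 100 × (1 − treated slope/control slope). The second isolate shows no detectable inhibition at this dose. Since other groups' black carrot results are mixed, he should check the gap against his replicate scatter and state his conditions.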